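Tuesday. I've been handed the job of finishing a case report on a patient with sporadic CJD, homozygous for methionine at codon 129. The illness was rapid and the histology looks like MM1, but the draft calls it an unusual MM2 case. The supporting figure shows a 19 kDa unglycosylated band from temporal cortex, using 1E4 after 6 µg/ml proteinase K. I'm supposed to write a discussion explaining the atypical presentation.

Before I explain an unusual MM2, I need evidence that it is MM2. That figure supplies none. With so little enzyme, 1E4 can show type 1 about 2 kDa too low, and protease-sensitive abnormal PrP can look similar. Ordinary MM1 could explain everything. The shift is only thinly documented, though, so I have to test it here.

I'll request equal aliquots digested at 0, 5, 10, 25, 50 and 100 µg/ml, for an hour at 37 °C, blotted with both 1E4 and 3F4. Type 1, type 2 and non-CJD controls go through everything. I'll interpret only doses where they read 21 kDa, 19 kDa and blank, probably 50 upward.

If 21 kDa takes over, I'll rewrite the case as MM1, with no claim of a mixture. If 19 kDa holds and 3F4 agrees, MM2 is supported. Only two lasting bands would make me suspect both types. If the signal disappears around 25 and 3F4 is negative, I'll pursue protease-sensitive PrP^Sc. Meanwhile, the draft will say "type undetermined," and the discussion waits.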